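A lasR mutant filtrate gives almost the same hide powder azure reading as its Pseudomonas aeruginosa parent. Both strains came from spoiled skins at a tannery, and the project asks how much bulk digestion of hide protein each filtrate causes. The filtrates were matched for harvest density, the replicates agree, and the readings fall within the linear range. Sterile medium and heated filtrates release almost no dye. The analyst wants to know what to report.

Report the blank-corrected readings as they stand, with their replicate scatter, and conclude that the filtrates digest hide to a similar extent under these conditions. Hide powder becomes misleading when it is used to classify LasR-dependent protease activity, because some deficient strains look normal on it. That task calls for casein and elastin. Here the quantity of interest is bulk hide digestion, which the assay measures directly, and the controls are sound. No additional substrate is needed.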